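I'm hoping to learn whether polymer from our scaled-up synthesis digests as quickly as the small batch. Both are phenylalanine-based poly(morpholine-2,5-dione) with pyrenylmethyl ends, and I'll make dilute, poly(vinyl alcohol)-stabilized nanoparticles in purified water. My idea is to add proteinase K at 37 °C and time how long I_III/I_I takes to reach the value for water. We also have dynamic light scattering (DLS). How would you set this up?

Your pyrene is an end group on this particular polymer, so intact particles will already read a water-like 0.6. Digestion sends the ratio upward, then partway down again. Confirm the direction using triplicates with and without 2 mM NaOH for 24 hours at 37 °C, alongside DLS. Then record each enzyme run beyond its maximum, which comes while about a third of the count rate remains and so cannot mark completion. If only the base-treated samples rose and lost counts, call the earlier-peaking batch faster. If that check fails, compare the batches by DLS.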